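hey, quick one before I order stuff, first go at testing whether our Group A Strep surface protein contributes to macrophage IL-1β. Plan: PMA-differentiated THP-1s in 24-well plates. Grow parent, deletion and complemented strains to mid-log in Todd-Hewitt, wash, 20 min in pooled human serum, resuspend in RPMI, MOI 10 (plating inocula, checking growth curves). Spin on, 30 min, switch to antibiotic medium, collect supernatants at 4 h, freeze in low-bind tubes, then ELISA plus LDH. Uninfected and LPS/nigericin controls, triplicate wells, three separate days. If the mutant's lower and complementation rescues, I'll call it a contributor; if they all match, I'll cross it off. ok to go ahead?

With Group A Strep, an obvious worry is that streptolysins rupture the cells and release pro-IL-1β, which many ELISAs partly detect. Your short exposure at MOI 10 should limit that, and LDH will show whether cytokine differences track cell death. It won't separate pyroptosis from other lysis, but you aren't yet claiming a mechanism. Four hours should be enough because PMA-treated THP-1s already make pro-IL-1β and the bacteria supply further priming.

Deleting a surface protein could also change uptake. Could that cancel the effect you are looking for? If the protein limits opsonization, your serum step could send more mutant than parent into the macrophages. Should release depend on ingested bacteria, that extra load could offset weaker induction per bacterium. All three strains would match, and you would discard a true contributor. Plating inocula only tells you what you added. IL-1β tracks Strep uptake in some labs' conditions and not in others, so this needs checking in yours. Simply dropping serum wouldn't establish equal loads either.

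Place the order, but test each strain with and without serum, and add parallel wells for intracellular CFU after about an hour of antibiotics verified to kill extracellular bacteria. If uptake differs, compare IL-1β at inocula adjusted to give matched loads. Until loads are comparable, treat a match as unresolved.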